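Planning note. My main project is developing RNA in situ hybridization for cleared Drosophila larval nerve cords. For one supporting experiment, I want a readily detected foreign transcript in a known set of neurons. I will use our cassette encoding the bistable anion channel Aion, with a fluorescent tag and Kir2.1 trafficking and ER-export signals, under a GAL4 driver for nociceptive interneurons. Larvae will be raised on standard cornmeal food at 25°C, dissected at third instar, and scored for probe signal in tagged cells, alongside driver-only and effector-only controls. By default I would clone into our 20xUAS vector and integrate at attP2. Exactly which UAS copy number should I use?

Your experiment needs an abundant transcript in identifiable cells, which favors a high copy number unless strong expression distorts the comparison with your controls.

The most obvious difference is that only the experimental larvae will make much Aion. Because the channel is bistable, stray light could hold it open and silence the interneurons. However, channelrhodopsins generally work poorly in larvae without supplemental retinal, and you are using standard food. Even some silencing would leave your readout intact, since you are scoring a GAL4-driven transcript in fixed tissue, with no behavioral or physiological endpoint.

Heavy expression of a membrane protein could also stress the cells or produce aggregates. The Kir2.1 motifs should reduce retention in the ER, and they carry no potassium conductance of their own. Uneven localization would still let you recognize tagged somata. It would take substantial cell loss to defeat the experiment, and nothing in your plan gives reason to expect that.

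The controls also differ from each other, because effector-only larvae carry the target sequence and could show basal transcription that a sensitive probe detects. Leak at attP2 is generally low, so a few scattered puncta should be easy to distinguish from GAL4-driven signal concentrated in tagged neurons. Your driver-only larvae lack the sequence entirely and provide the true measure of nonspecific probe background. Finally, the tag could bleed into the probe channel, but ordinary choice of separated fluorophores handles that at any copy number.

None of these risks is likely to compromise detection, whereas fewer UAS repeats would tend to reduce the signal you want. Use 20xUAS at attP2 as planned.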